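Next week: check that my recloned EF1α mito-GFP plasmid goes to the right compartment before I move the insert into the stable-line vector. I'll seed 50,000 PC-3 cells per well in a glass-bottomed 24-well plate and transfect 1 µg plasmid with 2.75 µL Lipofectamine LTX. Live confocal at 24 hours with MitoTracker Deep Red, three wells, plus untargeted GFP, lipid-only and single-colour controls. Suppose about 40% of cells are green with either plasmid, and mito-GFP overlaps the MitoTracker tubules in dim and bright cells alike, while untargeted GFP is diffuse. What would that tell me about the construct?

Before trusting that overlap, I want to know whether the microscope could manufacture it. GFP and MitoTracker Deep Red are far apart spectrally, and my single-colour wells would expose any bleed-through. Mitochondrial flavins do give some green autofluorescence, which could matter in the dimmest cells, but the lipid-only well sets that floor. Diffuse untargeted GFP would also show that neither GFP itself nor the shape of a PC-3 cell produces the pattern.

Expression level is my next thought. EF1α is strong, and a heavy plasmid load can saturate import or produce aggregates. Saturation would give cytosolic haze in bright cells, while aggregates would form spots that stray from the dye. Seeing the same tubules in dim and bright cells argues against both. The dim cells are especially useful, since they are probably closer to what a stable line will express.

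What about the transfection itself? A microgram is generous for a 24-well plate, and stressed mitochondria can fragment and lose the potential that drives both dye uptake and protein import. But that would spoil the pattern I am supposing, and could hardly create it. Tubular, dye-loaded mitochondria mean the cells are healthy enough for this question. About 40% green with either plasmid gives me plenty to inspect across three wells and suggests no gross expression defect from recloning.

Could the protein be at mitochondria without being inside the matrix? Ordinary confocal imaging would not reliably separate those locations. Still, I am checking that an existing reporter reaches its organelle after recloning. A lost or damaged targeting sequence would most likely leave GFP diffuse, and a frameshift would usually leave it dark, so clean rerouting to another mitochondrial subcompartment is too remote to chase.

That result would tell me, with very little doubt, that the construct expresses fluorescent GFP and targets it correctly to mitochondria in PC-3 cells over the expression range I see. I'll run the check as planned and, if it looks like that, move the insert into the stable-line vector.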